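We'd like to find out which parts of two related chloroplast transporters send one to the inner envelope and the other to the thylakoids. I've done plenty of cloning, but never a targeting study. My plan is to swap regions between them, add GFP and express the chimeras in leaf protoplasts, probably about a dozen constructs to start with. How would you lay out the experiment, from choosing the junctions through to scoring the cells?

I'd start with reciprocal swaps of large regions, after proving that you can tell the two parents apart blind. Everything else depends on that readout. Test the parents in both light and darkness, because the usual dark incubation allows import but can leave a thylakoid membrane protein stalled in the stroma. Yours may not need light, and if the plates agree, either will serve.

1. Align both proteins with their orthologues, and map the transit peptides and helices using TargetP, DeepTMHMM and AlphaFold. Divide each into transit peptide, mature N-terminal region, first half of the membrane domain, second half, and C-terminal tail.
2. Put junctions in conserved stretches of loops, keeping helices and their flanking charges intact. Cleavage predictions are imprecise, so leave about ten mature residues with each transit peptide.
3. Swap each of the five regions in both directions, giving ten chimeras, and add a pair swapping the whole membrane domain. Pay particular attention to the mature N-terminus and early helices, which often carry sorting information.
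4. Clone seamlessly into one small vector with the same promoter, linker and C-terminal monomeric GFP. An N-terminal tag would interfere with import.
5. Transfect about 20,000 protoplasts with 5 to 10 µg DNA, including both parents and a stromal control every time. Cotransfect a red inner envelope marker, keeping its dose low because excess envelope protein can cause membrane proliferation.
6. Incubate at 22°C, using the plants' growth light for lit plates, ideally during their day. Image at about 12 and 20 hours, taking sections through the middle of the chloroplasts. Choose cells by health and modest brightness before judging the pattern.
7. Score 30 to 50 cells per construct, blind, in each of three independent preps. Use envelope, thylakoid, both, stromal, aggregated and not imported as categories, and add a rim-to-interior intensity ratio and correlations with chlorophyll and the envelope marker. Treat the prep as your replicate.
8. Check size and processing by anti-GFP blot, and confirm the key chimeras by fractionation and carbonate extraction. Agroinfiltrated Nicotiana benthamiana is handier when you need that much material.

If your thylakoid parent needs light, screen in darkness for a simple readout of envelope retention versus release into the stroma. Then retest stromal chimeras in light, since a region can direct release without being enough for thylakoid delivery.

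Give most weight to swaps that redirect a protein cleanly, since lost targeting may just mean misfolding. Subdivide those regions in round two. If no single swap works, combine neighbouring regions, because the signal may be distributed.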